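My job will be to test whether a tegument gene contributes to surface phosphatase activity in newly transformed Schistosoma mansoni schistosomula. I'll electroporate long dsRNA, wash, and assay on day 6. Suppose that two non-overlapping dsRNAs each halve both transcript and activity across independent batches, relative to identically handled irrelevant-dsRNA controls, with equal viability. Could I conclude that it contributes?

I'm ending exposure straight after the step that supposedly delivers. Wherever uptake really depends on lingering contact, that weakens the treatment, and a negative result misleads. It can happen in these worms, probably because they ingest dsRNA: soaking gives over 75% knockdown, whereas a pulse and wash gives about 50% in tegument and 0–15% in gut.

My knockdown may well be smaller than it could be. But to fool me, weak delivery would have to hide an effect, and I'm supposing that I see one. It can't create a difference from controls that were washed identically.

Labs disagree about delivery, so knockdown needs checking locally, which my transcript measurement already does. I'll keep the protocol and, given that result, conclude that the gene contributes to the activity.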